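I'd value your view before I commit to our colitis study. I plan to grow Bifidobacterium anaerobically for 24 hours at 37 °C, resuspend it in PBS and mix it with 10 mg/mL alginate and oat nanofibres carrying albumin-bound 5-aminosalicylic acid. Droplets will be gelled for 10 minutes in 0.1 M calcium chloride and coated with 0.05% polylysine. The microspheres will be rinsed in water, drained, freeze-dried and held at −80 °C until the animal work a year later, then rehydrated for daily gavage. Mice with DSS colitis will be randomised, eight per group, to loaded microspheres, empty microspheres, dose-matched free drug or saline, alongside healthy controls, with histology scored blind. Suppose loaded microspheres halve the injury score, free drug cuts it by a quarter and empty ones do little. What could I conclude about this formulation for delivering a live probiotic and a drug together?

The claim requires that the bacteria be alive at gavage. A year at −80 °C is a minor concern, since sealed, dry material should change little at that temperature, including the alginate, albumin and drug. The dangerous step comes earlier. The microspheres are rinsed in water and freeze-dried without a protectant such as trehalose, sucrose or skimmed milk. Freezing and dehydration damage bacterial membranes, and Bifidobacterium is also sensitive to oxygen during handling and rehydration. Alginate, fibre and albumin may offer some protection, but they are poor substitutes for small sugars that stabilise dry membranes. As a rough estimate, losses of one to several orders of magnitude are plausible, depending on the strain. That would remove most of the intended live dose, and no planned measurement would reveal it.

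The histology cannot resolve this, because the same result could arise with no living bacteria. Free 5-aminosalicylic acid is substantially absorbed in the upper intestine, whereas encapsulation can carry more to the colon, where it acts. That alone could plausibly turn a one-quarter reduction into a halving. Dead bifidobacteria can also influence inflammation. Empty microspheres control for neither possibility.

The result would therefore show that the stored, loaded formulation reduces injury more than dose-matched free drug. It would not establish live probiotic delivery or a combined benefit, and the likeliest product as planned is an encapsulated drug accompanied by mostly dead bacteria. Before committing, a pilot batch should be dissolved in citrate and plated anaerobically before and after drying, with and without a protectant such as roughly 10% trehalose added after the final rinse. Viable counts and drug content should be checked again at dosing, with fresh microspheres used if survival is poor. Drug-only and bacteria-only microspheres would separate the two contributions, and drug plus killed bacteria would test whether viability matters.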